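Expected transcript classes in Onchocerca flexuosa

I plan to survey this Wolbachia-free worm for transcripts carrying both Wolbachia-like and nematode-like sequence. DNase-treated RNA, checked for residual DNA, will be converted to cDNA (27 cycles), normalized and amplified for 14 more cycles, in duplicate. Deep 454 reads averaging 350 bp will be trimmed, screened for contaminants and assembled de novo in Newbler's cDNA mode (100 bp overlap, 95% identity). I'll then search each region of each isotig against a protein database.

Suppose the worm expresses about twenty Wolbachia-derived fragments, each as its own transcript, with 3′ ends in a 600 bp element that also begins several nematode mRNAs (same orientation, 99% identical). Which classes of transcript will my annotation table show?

Following one Wolbachia-derived transcript through, the first hazard is amplification. An incomplete strand ending in the shared element can anneal to a nematode cDNA carrying that element and be extended into a hybrid. Forty-one cycles give ample opportunity, and duplicates can reproduce the same joins. Normalization may deplete the abundant element, but is unlikely to eliminate it.

Assembly is the larger problem, even with perfect cDNA. A 350 bp read cannot span 600 bp, so the information about which flanks belong together is lost. At 99% identity, the copies collapse into one contig, with Wolbachia-like branches entering and nematode branches leaving. Newbler reports paths through this graph as isotigs, and nothing tells it that real molecules end or begin within the element.

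Your table will therefore probably show ordinary nematode transcripts plus a false hybrid class: Wolbachia-like at the 5′ end, then the element, then nematode coding sequence. The true standalone transcripts will be largely absorbed into these. Twenty fragments and several mRNAs could yield dozens of combinations, although exceeding Newbler's isotig limit would leave separate contigs instead.

Treat hybrids sharing one isogroup and central contig as unresolved. Check for poly(A)-bearing reads at the element's end, and test candidates by northern blot or direct RNA sequencing, since RT-PCR can recreate the join.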